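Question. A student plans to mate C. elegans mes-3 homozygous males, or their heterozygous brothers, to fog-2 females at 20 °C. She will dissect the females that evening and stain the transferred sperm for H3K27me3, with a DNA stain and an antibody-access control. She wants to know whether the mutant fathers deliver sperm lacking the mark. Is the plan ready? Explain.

Model answer. A single undemanding background raises the possibility of a false negative, since a response can vanish when a condition supporting it is omitted. Mouse pups on clean bedding, for instance, may fail to approach their mother, probably for want of familiar odour.

That trap requires a response that depends on the setting. Offspring fertility is one: sterility from unmarked sperm reportedly appears only with mes-3/+; fem-2(ts) mothers, so fog-2 could make the mark look unnecessary. This student, however, measures the mark itself. Its presence is determined in the father's germ line, before the sperm meet any female, and no offspring's development enters the measurement.

The plan is ready. She should keep the fog-2 females and 20 °C, stain both groups together, image at identical settings, and report whether the mark is detectable.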